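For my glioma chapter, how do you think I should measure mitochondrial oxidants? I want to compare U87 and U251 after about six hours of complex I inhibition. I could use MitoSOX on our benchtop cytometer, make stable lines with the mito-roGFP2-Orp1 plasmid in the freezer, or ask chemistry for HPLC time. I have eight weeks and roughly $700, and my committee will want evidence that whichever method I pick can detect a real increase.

I'd use MitoSOX on your cytometer, since it fits both your budget and your eight weeks.

- Spend two weeks piloting rotenone at about 10 nM to 1 µM for six hours, choosing doses that preserve viability in both lines.
- Stain with 1 µM MitoSOX for 20 minutes at 37 °C, since higher concentrations can disturb mitochondria. Gate live singlets using a far-red viability dye.
- Give your committee a positive control in every run, such as 10 µM antimycin A for 30 to 60 minutes, alongside vehicle and unstained cells.
- If that control is weak, try antimycin plus 0.5 µM rotenone for four to six hours in glucose-free medium with dialyzed serum, since glucose can mask the response in glycolytic cells. This doesn't hold everywhere, so compare vehicle and inhibitors with and without glucose in both lines, shortening treatment if cells die.
- Collect three or four independent experiments and compare background-subtracted fold changes over each line's own vehicle, because loading differs between lines.
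- Run TMRM in parallel, since depolarization reduces MitoSOX uptake and can hide an increase.

Report the result as mitochondrial oxidant signal, because fluorescence alone isn't specific for superoxide. If you need that claim, ask chemistry now about HPLC measurement of the superoxide-specific product in a few key conditions.

The roGFP2-Orp1 sensor is better for reversible hydrogen peroxide measurements, or if depolarization proves severe. However, it needs 405 and 488 nm excitation, and making and validating two lines with diamide and DTT could take most of your time.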